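A respiratory physiologist would expect a pooled lung-volume reference to lie between the references for separate ancestry groups. In extreme old age it exceeds them all, probably because its age curve absorbs a growing share of the group with the largest lungs. A fitted trend can record turnover among its subjects.

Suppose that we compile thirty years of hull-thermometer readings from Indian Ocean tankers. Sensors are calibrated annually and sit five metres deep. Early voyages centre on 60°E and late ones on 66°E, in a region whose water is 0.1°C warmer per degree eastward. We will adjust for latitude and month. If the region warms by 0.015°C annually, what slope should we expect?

Early and late readings represent different waters, much as young and old subjects represent different ancestries. The trend should lean toward the newcomers. A steady six-degree shift adds 0.6°C over thirty years, or 0.02°C annually, giving about 0.035°C a year, more than double the truth.

This estimate needs checking, but such errors are realistic. In open North Atlantic plankton records, bias can match or exceed the warming despite latitude and month adjustment, probably through route movement, although there it hides the rise. Take one gridded product and fit month, latitude and year to the visited cells and months, then to the full region. If the sampled slope is steeper, refit on cells visited throughout, and do not present the tanker trend as regional.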